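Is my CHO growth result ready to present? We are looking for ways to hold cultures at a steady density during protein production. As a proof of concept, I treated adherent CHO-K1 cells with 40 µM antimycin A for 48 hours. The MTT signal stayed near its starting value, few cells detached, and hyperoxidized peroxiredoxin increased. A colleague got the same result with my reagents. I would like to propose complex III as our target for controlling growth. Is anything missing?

The main thing missing is a comparison between antimycin lots. Your colleague used your reagents, so you have both tested the same material. Antimycin is a mixture obtained by fermentation, and tens of micromolar may bring out activities beyond complex III inhibition. In H9c2 cells, an individual lot can cause arrest even though others allow nearly normal growth, with much the same peroxiredoxin signal. That evidence is narrow and does not tell us how CHO cells behave, so check directly.

First, set aside some of your current stock and order enough to have about three lots, covering at least two vendors. Write down the lot numbers.

Second, put all of them and vehicle into every independent experiment, with a dilution series of each. Measure oxygen consumption near the start and end to establish which doses keep respiration shut down. Plate thinly enough that freely growing cells will not become overconfluent.

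Third, stay with one batch of serum for the comparison, then see whether the answer holds in another.

Fourth, count nuclei, because MTT also depends on cell size and metabolism. Work out doublings as log2(ending count/starting count), and give each lot its own difference from vehicle. Add EdU for DNA synthesis and Annexin V/7-AAD for death that a caspase assay might miss.

Fifth, probe ATF4, CHOP and HO-1 with every lot on the same membrane. Be wary of a lot that induces them far more than the rest, though there is no established pass mark.

Propose complex III if all lots stop growth at doses that block respiration, preferably backed by an unrelated inhibitor such as myxothiazol. If even one keeps respiration blocked while the cells multiply, inhibiting that target will not by itself hold your cultures steady under these conditions. Show any disagreement in your presentation, because an average would suggest a moderate effect that none of the bottles actually gives.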